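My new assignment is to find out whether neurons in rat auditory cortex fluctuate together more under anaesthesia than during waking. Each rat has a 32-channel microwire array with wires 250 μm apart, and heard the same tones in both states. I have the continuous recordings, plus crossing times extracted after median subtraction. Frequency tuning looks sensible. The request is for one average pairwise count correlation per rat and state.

Before averaging anything, I need to know whether these crossings are separate spikes. Subtracting the median leaves any background shared by only some wires, and that can carry them over threshold together without spoiling tuning or waveforms. For Poisson-like counts with a shared artifact fraction c, r_observed ≈ c + (1 − c)r_true. A tenth of events being artifacts would nearly double a true correlation of 0.1. If the background changes with anaesthesia, it could also mimic a state effect.

I will first measure the fraction of each pair's crossings that coincide within ±0.5 ms. Chance is the partner's rate times 1 ms, so about 2% at 20 spikes/s. If the excess is widespread, discarding a few wires will not help, and I need to whiten before detection.

1. I apply a third-order 300 Hz Butterworth high-pass forward and backward, remove dead wires and subtract the median, giving X.
2. I decompose the channel covariance as C = EΛEᵀ and calculate W = E(Λ + εI)^(−1/2)Eᵀ, with ε just sufficient to stabilize near-zero eigenvalues. This ZCA transform keeps each output tied to its wire.
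3. I flag events over 3σ in WX.
4. I recalculate C from X without those events, so that it describes the background alone. The new W then goes onto all of X.
5. I take negative crossings at 6σ of the whitened background, align them to their minima and inspect waveforms before settling the threshold.
6. I reject deflections beyond 20σ and keep the deeper of two minima within 0.2 ms.

The support for this is qualitative and comes from macaques, so I will plot coincidences and correlations against distance, before and after, in each state. Excess coincidences should mostly disappear while rates and waveforms survive. Lost spikes lower correlations too, so any rate drop calls for a rate-matched comparison.

If coincidences start at chance, I expect little gain. Whitening could also distort real submillisecond synchrony, and multiunit pooling or drifting anaesthetic depth can still raise my averages.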